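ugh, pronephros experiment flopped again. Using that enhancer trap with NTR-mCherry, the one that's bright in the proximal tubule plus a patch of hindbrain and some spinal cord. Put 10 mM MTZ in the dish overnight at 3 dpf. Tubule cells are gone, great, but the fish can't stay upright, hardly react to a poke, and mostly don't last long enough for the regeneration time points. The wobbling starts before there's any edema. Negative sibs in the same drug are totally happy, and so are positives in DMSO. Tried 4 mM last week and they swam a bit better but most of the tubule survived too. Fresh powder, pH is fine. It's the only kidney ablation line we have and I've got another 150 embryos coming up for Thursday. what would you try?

You're very likely ablating the hindbrain and spinal cells too. Wobbling before edema fits, and your controls exclude general MTZ toxicity. Since 4 mM already spares the tubule, further bath titration or another prodrug probably won't separate them.

For Thursday, I'd split the clutch:

- Use most for laser ablation of a proximal tubule stretch, guided by mCherry. Treating one side preserves function and provides an internal control.
- Without a suitable laser, inject gentamicin intravenously at 2 to 3 dpf, piloting roughly 2.5, 5 and 10 ng. It injures proximal tubules, though severe damage recovers poorly and hair cells can suffer.
- Pilot caudal vein MTZ injections at a few doses. This can ablate heart cells with little retinal loss, but the vein drains to the heart, so kidney selectivity is uncertain. Compare tubule, hindbrain and cord mCherry with vehicle-injected siblings.
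- Bathe ten in MTZ, then check the hindbrain and cord with acridine orange to confirm.

Longer term, get a kidney-restricted NTR line, such as one driven by cdh17.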